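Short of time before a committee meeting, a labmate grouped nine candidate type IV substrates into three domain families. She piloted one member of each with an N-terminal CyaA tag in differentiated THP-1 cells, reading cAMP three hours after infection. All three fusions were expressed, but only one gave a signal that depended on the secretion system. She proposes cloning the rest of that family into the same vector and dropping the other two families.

This pilot supports one substrate and excludes none. C-terminal secretion signals are the norm, but there are substrates whose efficient delivery requires the reporter to sit at the C-terminus. Her two silent fusions are therefore inconclusive despite being expressed. The successful family needs equal care, as its other members may prefer the opposite placement.

She can keep the proven construct as it is. Each of the other eight proteins needs both CyaA–candidate and candidate–CyaA, with matching promoter and backbone and no stop codon between the partners. After blotting, she should test them in wild-type and secretion-deficient bacteria, taking baseline from uninfected and CyaA-only wells and including a known substrate.

A protein qualifies when either fusion, judged separately, repeatedly rises above baseline and clearly loses signal in the mutant. Two expressed, negative fusions with sound controls justify "translocation not detected in either orientation at three hours". The precedent involves very few proteins, so she should promise the committee the comparison without predicting how many substrates it will add.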